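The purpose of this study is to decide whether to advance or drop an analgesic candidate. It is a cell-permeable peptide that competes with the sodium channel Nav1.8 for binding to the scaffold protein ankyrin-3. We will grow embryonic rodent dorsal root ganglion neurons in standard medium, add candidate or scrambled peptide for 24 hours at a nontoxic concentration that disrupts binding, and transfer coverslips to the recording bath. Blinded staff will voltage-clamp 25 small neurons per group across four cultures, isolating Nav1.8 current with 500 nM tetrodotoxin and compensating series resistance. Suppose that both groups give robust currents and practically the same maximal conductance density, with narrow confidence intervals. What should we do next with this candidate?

Equal conductance could mean that the peptide never acted, but the concentration disrupts binding, and blinding, series resistance compensation and narrow intervals make a large missed difference unlikely. Washout in the recording bath could restore binding, although replacing channels lost over a day would probably take longer than a recording. Tetrodotoxin also spares Nav1.9 and Nav1.5, but these differ enough in kinetics and voltage dependence that they are unlikely to pass for a robust Nav1.8 current. The measurement itself is credible.

What it measures is the total of working channels in and near the cell body. That suits a pore blocker, which acts on a channel wherever it sits. A scaffold competitor may instead change where channels are retained. Nociceptor impulses begin at distant endings and travel along thin axons, which a somatic electrode cannot clamp. Channels could disperse from those sites, raising the local firing threshold, while the somatic total stayed constant. Maximal conductance would also miss a shift in inactivation that left fewer channels available at rest.

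The state of the neurons matters as well. An analgesic has to work in mature, sensitised nociceptors, where inflammatory mediators increase Nav1.8 current and its delivery to the surface. Embryonic cells in standard medium have not received that challenge. If ankyrin-3 is needed mainly to retain the additional channels, disrupting it could leave basal current untouched and still reduce pain. That is a plausible route to a false negative, though it is no evidence that the peptide works.

The candidate should be held for one more decisive experiment, since the risk of wrongly dropping it on this result is substantial. Compare it with scrambled peptide in adult sensory neurons sensitised with inflammatory mediators, stimulating the distal axons and measuring threshold and propagated firing. Keep the peptide present throughout, and include a selective Nav1.8 blocker to show that the response depends on this channel. Advance the candidate if it reduces firing, and drop it if only the blocker does.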